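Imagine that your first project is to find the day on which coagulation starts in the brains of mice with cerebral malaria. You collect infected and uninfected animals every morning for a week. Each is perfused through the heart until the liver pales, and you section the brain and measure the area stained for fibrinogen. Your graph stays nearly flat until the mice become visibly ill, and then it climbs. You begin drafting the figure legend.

Now ask what a clot had to do to reach your slide. It had to withstand the flush. The earliest coagula drift, stick briefly and dissolve, so your graph could put onset several days late. Perfused controls cannot show you what went down the drain.

To date the beginning, watch the living circulation, and leave out heparin. Give green fluorescent fibrinogen intravenously, 100 µL at 1.5 mg/mL, two days and again one day ahead. Mark the plasma with intraperitoneal 2% Evans blue at 4 mL/kg. Anaesthetise the mouse, thin the skull with pauses for cooling, and examine four to six sites by two-photon microscopy, filming for 15–45 minutes. Aggregates shine against dim flowing fibrinogen. Tally moving and stationary ones separately, note dark segments without flow, and compare with uninfected mice.

You will see only superficial cortex, and the evidence for washout is still indirect. So perfuse those same brains afterwards and check what survives. Your legend should then give two dates, one for the first coagula and one for the first deposits that resist flushing.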